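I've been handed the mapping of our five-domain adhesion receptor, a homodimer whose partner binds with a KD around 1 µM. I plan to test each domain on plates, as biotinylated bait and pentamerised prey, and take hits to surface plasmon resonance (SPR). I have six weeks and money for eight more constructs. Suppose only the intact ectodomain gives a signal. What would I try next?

My second method only ever sees what the first approves. That arrangement removes false hits but can never recover a miss, and pieces taken from an assembly may be missed for reasons unrelated to their binding surface. Five blanks would tempt me to declare a site spanning several domains, and spend all eight constructs looking for it.

But a single domain from a homodimer can fail on plates both ways round and still bind about as tightly as the whole ectodomain by SPR. Perhaps crowding on the chip restores pairing, or perhaps avoiding washes matters. Neither is established, and I can't count on a rescue.

Still, the existing negatives should go on the chip before I clone anything. I'll capture about 150 response units of tag-only reference on streptavidin, with molar equivalents of each domain and the intact ectodomain, then inject freshly gel-filtered monomeric partner at 0.1 to 10 µM. Specific, saturable binding with a near-intact KD would locate the main site. I'll retest negatives at higher density with a matched reference. Only if all stay blank will I check folding and oligomeric state, then order adjacent pairs and forced dimers.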